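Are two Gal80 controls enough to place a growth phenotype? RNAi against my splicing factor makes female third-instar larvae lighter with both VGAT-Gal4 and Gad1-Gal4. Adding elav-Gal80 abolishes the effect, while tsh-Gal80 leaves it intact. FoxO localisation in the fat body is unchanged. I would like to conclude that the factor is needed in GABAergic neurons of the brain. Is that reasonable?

Not yet. You would get the same Gal80 results if the effect came from the insulin-producing cells (IPCs), which are brain neurons that regulate growth. The usual VGAT-Gal4 labels them, whereas Gad1-Gal4 does not. Since the larval patterns differ and both contain GABA-negative cells, your matching weights may have two origins. Normal FoxO does not clear the IPCs, whose influence on size seems to extend beyond insulin-like peptides.

Check your own stocks by staining reporter-labelled brains for Ilp2 and GABA, and ask whether Ilp2-Gal4 knockdown also lightens females. Next, add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown to protect the IPCs. Measure the deficit against matched controls with and without protection, keeping the sexes apart.

A deficit that disappears implicates IPCs, one that shrinks suggests multiple sites, and one that persists points to other cells. This extends a technique shown with Ilp2-Gal4, so stain for your factor to confirm that it returns in IPCs.

Reserve "GABAergic" until an intersectional experiment, checked by GABA staining, assigns the effect to that subset.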